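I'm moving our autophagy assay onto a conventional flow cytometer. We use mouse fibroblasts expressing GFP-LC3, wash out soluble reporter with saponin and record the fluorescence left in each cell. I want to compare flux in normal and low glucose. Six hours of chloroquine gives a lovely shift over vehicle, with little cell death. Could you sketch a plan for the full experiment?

Hold off on adopting six hours. Chloroquine can drive LC3 onto membranes other than autophagosomes, and your cytometer adds that fluorescence to the total. Good survival does not rule this out.

Express your reporter in matched FIP200 knockout fibroblasts, and confirm that they lack autophagy. They can still attach LC3 to other membranes, which makes them informative here. Run both lines through a time course, starting around 30 minutes, with chloroquine or vehicle at both glucose levels. Do three independent experiments, checking viability and lysosomal neutralization in unextracted samples.

For each line, calculate Δ as mean retained fluorescence with drug minus that with vehicle. The window opens once lysosomes are impaired and parental Δ is reliably positive. It closes when knockout Δ moves off zero, however incomplete the block. Choose one time within it for both media, and verify there that the knockout's confidence interval excludes a shift that would change your answer.

Chloroquine may leave no window. In that case, change the dose or inhibitor and repeat the pilot.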